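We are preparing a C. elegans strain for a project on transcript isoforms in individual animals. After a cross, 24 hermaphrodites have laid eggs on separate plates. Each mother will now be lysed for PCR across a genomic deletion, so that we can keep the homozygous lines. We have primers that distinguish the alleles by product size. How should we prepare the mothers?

Work backward from the band on the gel. A band requires an amplifiable template, so lysis must both release that template and preserve it.

Release means getting through the cuticle, which warm detergent and proteinase K do gradually. Preservation depends on the molecule. RNA can fragment during that incubation, probably because nucleases remain active for a while. Fragments still contribute to yield, so the loss goes unnoticed, and worms needed for intact RNA should be bead-milled without digestion.

These bands, however, come from genomic DNA, which survives digestion well enough for PCR. It follows that ordinary lysis is right here.

1. Place each mother in 5 µL of standard worm lysis buffer containing proteinase K.
2. Incubate at 60°C for an hour to free the DNA.
3. Heat at 95°C for 15 minutes so that the protease cannot destroy the polymerase.
4. Amplify 1 µL alongside wild-type, heterozygous and no-template controls.

Keep the plates whose mothers show only the deletion product.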